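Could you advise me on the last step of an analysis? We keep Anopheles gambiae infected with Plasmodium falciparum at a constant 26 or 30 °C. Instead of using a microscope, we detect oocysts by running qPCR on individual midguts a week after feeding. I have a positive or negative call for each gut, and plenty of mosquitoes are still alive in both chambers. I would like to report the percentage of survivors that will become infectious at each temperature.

Keep those mosquitoes and test their dissected salivary glands daily until prevalence levels off. Midgut qPCR shows establishment, but heat can still stop an established infection from reaching the glands.

For each chamber, divide the gland plateau by midgut prevalence to estimate conversion, and report the plateau as your infectious percentage. Expect nearly complete conversion at 26 °C. It collapses above 28 °C, so at 30 °C your gut calls could overstate infectiousness about sevenfold. That factor rests on limited laboratory evidence, so check your ratio with a second feed.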